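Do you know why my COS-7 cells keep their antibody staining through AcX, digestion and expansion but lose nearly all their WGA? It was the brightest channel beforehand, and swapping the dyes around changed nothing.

The likeliest reason is that WGA anchors poorly to the gel. AcX attaches proteins through their free amines, and after proteinase K, a dye only stays if its fragment is still tethered. Antibodies are large and have plenty of lysines. WGA has few, so much of it can wash out however bright it was. Its sugar targets aren't directly anchored either, so they can leave when their carrier proteins are digested. Either way, changing dyes wouldn't help.

For your next run, I'd use biotinylated WGA at about 5 to 10 µg/mL, wash, add acrylamide-modified streptavidin at about 10 to 20 µg/mL, then wash before your usual AcX step. The streptavidin copolymerizes with the gel and holds the pattern even if WGA leaves. After digestion, wash out the protease, add about 1 µM biotin-coupled fluorophore overnight, wash and expand. Avoid free biotin, which blocks the readout. Results vary between labs and samples, so test this beside your direct label and a control without WGA.

Apply WGA and streptavidin before permeabilizing if you want just the cell surface, which also avoids mitochondrial biotin background. Fluorescent streptavidin, or an anti-WGA antibody with a fluorescent secondary, are alternatives before AcX. With only your current conjugate, try postfixing after staining with 3% formaldehyde and 0.1% glutaraldehyde for 10 minutes, then washing well before AcX.

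To locate the loss, image one sample after gelation, after digestion in PBS, and after expansion, keeping settings constant. A collapse at digestion points to retention. A drop only in water suggests either unanchored lectin washing off or simple dilution, since fourfold expansion spreads the dye through 64 times the volume. Dilution affects your antibodies too, so compare the two channels. Loss at gelation would suggest radical damage, though that is unlikely across several dyes.

You can also wash an existing digested gel thoroughly and restain it overnight with WGA in PBS. If the pattern returns, the sugars are still there and staining afterwards is an easy fix, provided the signal holds in water. If it stays blank and streptavidin also disappoints, switch to an SDS and heat denaturation protocol, which keeps glycoproteins more intact, and add WGA after washing out the SDS.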